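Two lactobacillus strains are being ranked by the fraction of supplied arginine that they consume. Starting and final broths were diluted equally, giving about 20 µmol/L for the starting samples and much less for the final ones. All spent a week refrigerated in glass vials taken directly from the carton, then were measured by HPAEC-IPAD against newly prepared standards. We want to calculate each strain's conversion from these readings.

Unwashed glass adds a growing peak that co-elutes with arginine, so each reading is roughly C + b, where C is the true concentration and b is the addition. Apparent conversion becomes (C₀ − C₁)/(C₀ + b), which is too low. With b around 2.5 µmol/L, plausible after a week, complete consumption looks like roughly 90%. Fresh standards cannot remove that growth.

Because this size is poorly established, measure b using water in identical vials, fresh and stored equally long. Unless the lowest concentration exceeds 20b, limiting its bias to 5%, remeasure freshly diluted broth in polypropylene.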